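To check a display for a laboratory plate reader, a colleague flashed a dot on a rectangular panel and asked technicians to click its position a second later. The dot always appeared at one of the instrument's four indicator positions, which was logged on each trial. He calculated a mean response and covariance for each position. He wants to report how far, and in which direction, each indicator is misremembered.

Summarizing location memory with four centers causes trouble when targets are scattered across an image and the centers are read as the regions that attract memory. The number of regions is then unknown, and fixing it can merge neighbors and hide extended bands. That question calls for passing responses from viewer to viewer and estimating the full density.

Here the dot appeared at only four positions, and every response has a known target. The four groups come from the design. His question concerns the error after one viewing of each indicator, which he measured directly. Passing responses along chains would move the targets away from the positions he cares about.

His analysis should go ahead. For each indicator, subtract the true coordinates from the clicks, average within each technician, and then average across technicians. Obtain confidence intervals by resampling technicians, and plot the raw clicks to catch stray responses. Report the four offset vectors and their scatter, along with the exposure and delay.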